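**When a rescue panel comes up empty**

A rule modeled on typical successes discards real cases that look different. Microbiologists who sort gut bacteria with a sugar-binding protein often ignore species undetected before sorting. Yet sorting can lift rare, genuine binders into view. Being common was never necessary for binding, and testing the discarded species in pure culture can recover them. Any filter that demands an unnecessary property can hide answers among its rejects.

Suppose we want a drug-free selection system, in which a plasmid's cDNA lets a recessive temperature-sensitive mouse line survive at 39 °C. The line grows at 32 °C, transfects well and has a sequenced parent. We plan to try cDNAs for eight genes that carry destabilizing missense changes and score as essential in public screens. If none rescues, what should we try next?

This panel also demands properties that the answer need not have, so more picks from the same list would repeat any omission. Missense status and essentiality correspond to detection before sorting. Both assume that heat damages a protein that is always needed, and we could abandon a usable host without testing its marker.

Heat can instead make a missing protein necessary. Mouse cells without the formin DIAPH3 can divide at 37 °C yet fail at 39 °C, although the frequency of such cases is unknown.

1. Stain DNA, tubulin and actin after a day at each temperature to find the failing stage.
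2. Reopen all homozygous or hemizygous variants absent from the parent, including nonsense, frameshift and canonical splice changes.
3. Rank genes by relevance to that stage, with no penalty for dispensability at 37 °C.
4. Adopt a marker only if its wild-type cDNA restores growth and morphology and its mutant cDNA does not.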